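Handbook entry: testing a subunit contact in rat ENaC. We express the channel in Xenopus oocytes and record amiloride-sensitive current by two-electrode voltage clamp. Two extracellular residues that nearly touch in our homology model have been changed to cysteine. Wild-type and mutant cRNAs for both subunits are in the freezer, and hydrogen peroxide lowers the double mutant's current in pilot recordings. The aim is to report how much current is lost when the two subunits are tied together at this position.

Do not simply divide the double mutant's peroxide response by wild type's. Peroxide can strongly inhibit a channel through one unpaired engineered cysteine, possibly by oxidizing it to sulfinic or sulfonic acid. Wild type lacks that cysteine, so the loss gets credited to the link.

1. Inject wild type, both single mutants and the double mutant, and give all four every treatment. Only the singles reveal what each thiol does alone.
2. Apply 10 mM DTT for two to five minutes. A response confined to the double suggests existing bonds, which may need reducing and washing before an oxidant can act.
3. On fresh oocytes, perfuse 1 µM copper sulfate for about 40 seconds. This brief, dilute pulse can link the pair while sparing the controls. Start with wild type, because copper sensitivity differs between species.
4. Wash, then give 10 mM DTT for one minute. A link should affect only the double, outlast the wash and reverse with DTT.
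5. On other oocytes, apply 0.045% peroxide for three minutes, wash for one and give DTT for two. If a single loses more than wild type and does not recover, a side reaction is present.
6. Calculate R, the amiloride-sensitive current after treatment divided by that before. Assuming independent effects, R_expected = R_single1 × R_single2 / R_wildtype, and inhibition from linking is 1 − R_double / R_expected.
7. Report the value from the reagent that disturbs the controls least. The correction is approximate because linking and side oxidation compete for the same thiols, so check any large correction against the other reagent.

Describe the result as a change in whole-cell current, since the fraction linked is unknown. Copper may catalyze a disulfide or bridge the thiols, and DTT would undo either. These copper conditions rest on one cysteine pair, so repeat the controls at every new site.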